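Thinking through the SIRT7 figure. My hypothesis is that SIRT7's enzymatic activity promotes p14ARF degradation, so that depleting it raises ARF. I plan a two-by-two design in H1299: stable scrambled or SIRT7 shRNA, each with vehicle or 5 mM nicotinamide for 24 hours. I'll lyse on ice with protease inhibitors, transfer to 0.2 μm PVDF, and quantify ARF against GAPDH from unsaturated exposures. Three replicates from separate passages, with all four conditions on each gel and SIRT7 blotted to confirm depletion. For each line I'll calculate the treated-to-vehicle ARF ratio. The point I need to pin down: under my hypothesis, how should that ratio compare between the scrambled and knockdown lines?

The prediction follows from how much SIRT7 activity each line has left to lose. In scrambled cells, active SIRT7 would keep ARF low, so inhibition should raise it. In knockdown cells, ARF should already be elevated, and nicotinamide has less enzyme to inhibit. Dividing by each line's own vehicle value isolates that additional response.

One concern is that nicotinamide might not inhibit SIRT7 adequately inside cells, particularly since some is converted to NAD+. However, it enters cells readily, 5 mM is well above the concentrations that typically inhibit sirtuins, and 24 hours allows time for ARF to accumulate. Partial inhibition would shrink the contrast without reversing it. Inhibition would have to be nearly absent to erase it, which is the less likely case, although a wholly flat result would warrant checking a SIRT7 substrate such as acetylated H3K18.

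Nicotinamide also affects other sirtuins and NAD-dependent processes. An independent effect on ARF should multiply both ratios similarly, leaving their order intact, and the knockdown arm is there to reveal such a component. It would obscure the prediction only if it drove ARF to a ceiling in both lines, which there is no particular reason to expect.

Under the hypothesis, the treated-to-vehicle ratio should therefore be above 1 in the scrambled line and smaller, approaching 1, in the knockdown line. Purely as an illustration, ARF might rise from 1 to 2 in scrambled cells and from 2 to 2.2 in knockdown cells, giving ratios of 2 and 1.1. Residual SIRT7 could leave the second ratio somewhat above 1. The relevant test is the interaction between knockdown and treatment on log-transformed values. That pattern would support SIRT7 activity lowering ARF, with a turnover measurement needed to assign the effect specifically to degradation.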